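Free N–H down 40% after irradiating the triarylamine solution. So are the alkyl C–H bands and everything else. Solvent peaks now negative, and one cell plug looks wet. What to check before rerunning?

My best bet is that the cell leaked or evaporated through that wet plug, leaving a bubble in the beam. Hydrogen bonding wouldn't take the alkyl C–H bands down too, and negative solvent peaks mean less liquid in the path than in the reference. I can't count the 40% as assembly.

First I'll hold the cell up to the light and look for a bubble or low meniscus. Then I'll reseat or replace the plug, inspect the gaskets and windows, and tighten evenly if it's demountable. I'll refill with solvent from the lower port, wipe it dry and record spectra in the dark for the length of a run. The solvent bands should hold within about 1 to 2%.

If that passes, I'll repeat with the lamp on, since warming can push liquid past a plug. Loss only under illumination calls for lower power, more distance or a heat filter. If it still won't seal, I'll borrow a sealed cell.

If the original cell turns out to be full, I'll check that it was seated properly and that I used the right reference, then confirm the path length from the empty cell's fringes. I'll also look for deposits outside the beam, although those alone wouldn't explain the negative solvent peaks.

The old run may still offer a hint. I'll compare the ratio of free N–H to alkyl C–H area before and after, and look for a bonded N–H band near 3290 cm⁻¹. An unchanged ratio would suggest little assembly, but bubbles distort strong bands more than weak ones, so I won't quote a corrected percentage.

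For the rerun I'll use fresh solution, a new solvent reference in the same cell and ten minutes of dark spectra, then irradiate without moving anything. I'll believe the result if free N–H falls and bonded N–H grows beyond any dark drift while the C–H and solvent bands stay put. In a chlorinated solvent I'll also watch for bands near 3200 and 1566 cm⁻¹, which suggest photooxidation. That drains free N–H too, so the loss would then be only an upper bound on new hydrogen bonding.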